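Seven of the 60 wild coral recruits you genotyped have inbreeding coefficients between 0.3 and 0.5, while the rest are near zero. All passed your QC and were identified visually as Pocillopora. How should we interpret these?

I would first suspect a second Pocillopora species. Recruits cannot reliably be identified by eye, and a minority species scored against pooled allele frequencies can look highly inbred while passing QC.

Check whether the seven separate on a PCA, and sequence the mitochondrial open reading frame marker. If they are distinct, recalculate within species, adding reference samples. Also compare depth and missingness, since allele dropout inflates these coefficients, and check for clones, because some Pocillopora brood asexual larvae.

If they are distinct, well-covered individuals within the main cluster, inbreeding becomes credible. Selfing gives about 0.5 and full-sib mating 0.25, and long runs of homozygosity would support either. Until then, report them as showing excess homozygosity, and run analyses with and without them.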